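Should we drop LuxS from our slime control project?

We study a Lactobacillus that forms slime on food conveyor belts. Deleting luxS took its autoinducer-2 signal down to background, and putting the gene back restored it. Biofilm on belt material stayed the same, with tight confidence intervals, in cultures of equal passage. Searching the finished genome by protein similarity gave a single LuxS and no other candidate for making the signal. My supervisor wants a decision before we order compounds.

Best answer: Yes, drop it as a target for this biofilm. A mutant that loses the product but keeps the behavior can deceive you when the cell has another version of the enzyme, which may govern the behavior while barely adding to the measured pool. Labs differ on how widely that applies, so check each strain by searching its proteins. You have already done so and found only one producer. There is no overlooked copy for an inhibitor to hit, so report the negative result for your conditions and move on.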